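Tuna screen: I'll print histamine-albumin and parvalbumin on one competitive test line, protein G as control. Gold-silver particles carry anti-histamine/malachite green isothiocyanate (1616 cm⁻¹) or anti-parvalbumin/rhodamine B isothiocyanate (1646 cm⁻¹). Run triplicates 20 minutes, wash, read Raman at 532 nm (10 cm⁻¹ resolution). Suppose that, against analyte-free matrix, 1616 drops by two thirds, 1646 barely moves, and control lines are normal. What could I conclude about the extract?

Let's ask what, besides competition, could remove the 1616 signal. Malachite green can be bleached by alkali, sulfite or the laser, and salty extract can aggregate particles or corrode silver. But our comparison matrix gets the same wash and illumination, and extract-specific damage big enough to remove two thirds of the signal should also show at protein G. With normal controls, including their 1616 band, that is unlikely.

Could the labels interfere on the shared line? Rhodamine is strongly resonant at 532 nm, but the bands are 30 cm⁻¹ apart against our 10 cm⁻¹ resolution. Any steady rhodamine contribution beneath 1616 would make the drop look smaller. Crowding on the line wouldn't readily explain a selective loss either.

Tuna is also rich in histidine, which might compete weakly for the antibody. Our analyte-free matrix should carry a similar load, so that largely cancels.

We can therefore read the extract as positive for histamine, with parvalbumin not detected at this assay's sensitivity. The two-thirds drop needs a matrix-matched calibration curve before we can give a concentration or compare it with a limit. Tuna can be naturally low in parvalbumin, so the unchanged 1646 band is plausible, but it doesn't establish that the sample is allergen-free.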